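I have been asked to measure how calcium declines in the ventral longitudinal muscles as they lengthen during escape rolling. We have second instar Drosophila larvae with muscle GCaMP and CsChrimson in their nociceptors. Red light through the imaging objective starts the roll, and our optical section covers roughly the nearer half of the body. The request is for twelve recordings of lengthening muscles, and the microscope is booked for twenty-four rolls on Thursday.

That booking assumes I will see relaxation half the time. But larvae roll toward the side receiving nociceptive input, and my stimulus comes from the side I watch. In about four rolls out of five, the facing muscles should be contracting into the C-bend. Twenty-four rolls would leave me only about four useful ones.

So the trigger is my first decision. I can budget six rolls per relaxing view, about seventy-two altogether, or activate the downstream Goro command neurons, which can give both views. I will ask for the Goro cross and pilot it, since I cannot assume an even split there either.

I will record at about 60 frames per second and log direction and visible phase separately, before exclusions. Equal clockwise and counterclockwise counts would say nothing about phase coverage. Only relaxing views go into my decay analysis, because a muscle vanishing into the bend may still be active.

Stronger activation of the nearer nociceptors is only the likely explanation, and the ratio rests on thin evidence. I will revise the booking from my own tally.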